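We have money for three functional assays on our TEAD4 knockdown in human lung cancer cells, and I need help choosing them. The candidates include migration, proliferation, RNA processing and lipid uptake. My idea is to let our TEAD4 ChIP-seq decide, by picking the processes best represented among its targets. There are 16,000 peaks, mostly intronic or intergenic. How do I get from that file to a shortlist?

Most people would first annotate each peak with its nearest gene and choose the top GO terms. That misses targets beyond intervening genes and can particularly obscure RNA metabolism, one of your candidates. Restricting the analysis to documented enhancer links would also weaken your shortlist, because sparse catalogs leave much real binding unexplained.

Before ordering reagents, do the following.

1. Allocate peaks within 5 kb of a start site by proximity.
2. Overlap the others with DNase and CAGE enhancers pooled across cell types, minus promoter windows. Use the deposited boundaries, since enlargement to 1 kb tends to cost accuracy.
3. Accept all targets backed by direct ChIA-PET contacts or CAGE or DNase correlations.
4. Retain every peak still lacking a target, and allocate it to the nearest start site. The improvement over ordinary annotation depends on this.
5. Run Poly-Enrich to correct for assigned sequence length.

Choose up to three distinct, assayable processes passing FDR < 0.05. Enrichment only nominates them, and your knockdown will test whether they depend on TEAD4.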